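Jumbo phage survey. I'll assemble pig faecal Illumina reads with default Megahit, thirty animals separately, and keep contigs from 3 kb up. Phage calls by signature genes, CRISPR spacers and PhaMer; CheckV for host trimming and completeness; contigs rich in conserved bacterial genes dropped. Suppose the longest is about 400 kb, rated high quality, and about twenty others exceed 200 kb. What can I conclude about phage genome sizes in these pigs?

My first question is whether 400 kb could be a smaller genome assembled twice over. Megahit uses a de Bruijn graph, so identical copies collapse onto the same path, and a circular genome normally emerges once with a short terminal overlap. That adds roughly a hundred bases, whereas inflation here would need hundreds of kilobases. It seems unlikely for one contig and very unlikely for twenty. CheckV's k-mer frequency output or a self-alignment would expose it.

Could these be bacterial fragments? Phage signatures, host trimming and removal of contigs rich in bacterial genes make that an unlikely general explanation.

The more realistic error runs the other way. Short reads fragment rare or strain-diverse genomes, and CheckV's completeness estimate is less certain for unfamiliar phages.

So I'd conclude that these pigs carry jumbo phages, with genomes above 200 kb and reaching at least about 400 kb, the longest probably being nearly complete. I'd treat lengths as minimums unless the contigs close, and dereplicate across animals before counting distinct phages. I wouldn't call 400 kb the upper limit or treat contig lengths as the community's genome size distribution.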